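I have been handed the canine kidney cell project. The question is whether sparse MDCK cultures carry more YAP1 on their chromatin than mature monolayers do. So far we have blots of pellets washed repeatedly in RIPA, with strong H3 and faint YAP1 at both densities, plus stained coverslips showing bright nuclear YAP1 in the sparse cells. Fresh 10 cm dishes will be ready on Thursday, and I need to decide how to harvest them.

YAP1 holds on to DNA through other proteins, so it can wash away while histones stay. My H3 bands therefore settle nothing. For localization alone I would fractionate normally and compare with staining, but these washes could erase a real difference.

What I need most is a reversible crosslink before lysis. I will give rinsed cells fresh 1 mM dithiobis(succinimidyl propionate), or DSP, in 6 mL PBS for 30 minutes at room temperature, then quench for 15 minutes with 180 µL of 1 M Tris pH 8.0.

After rinsing, I can lyse in detergent buffer with 6 M guanidine and no reductant, which should strip background while YAP1 stays. I will pellet at 15,000 × g for 10 minutes, rinse five times with PBS, sonicate in LDS buffer with DTT, and heat at 70°C for 10 minutes.

Washout varies inexplicably between labs, and the evidence is mostly qualitative and from human cells. I will include a dish without DSP, confirm actin depletion and compare with coverslips. Before claiming chromatin binding, I also want to see nuclease release YAP1.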